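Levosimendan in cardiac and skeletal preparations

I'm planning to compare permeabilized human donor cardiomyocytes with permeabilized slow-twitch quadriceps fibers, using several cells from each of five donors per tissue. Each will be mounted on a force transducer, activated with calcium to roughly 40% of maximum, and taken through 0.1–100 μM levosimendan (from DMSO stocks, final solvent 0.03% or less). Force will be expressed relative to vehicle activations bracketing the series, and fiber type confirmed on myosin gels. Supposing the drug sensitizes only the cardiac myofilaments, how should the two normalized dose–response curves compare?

The cardiac curve should rise above its vehicle baseline as the dose increases, possibly leveling off at the upper concentrations, while the quadriceps curve should stay flat at about 100% of vehicle force.

At 40% activation, both preparations sit on the steep part of the force–calcium relation, where a small gain in calcium sensitivity produces a clear gain in force. Permeabilization lets the drug reach the filaments directly, and buffered calcium removes any contribution from calcium handling, so only the sensitized tissue should respond.

Could the DMSO shift force by itself? It can at concentrations of a few percent, but 0.03% is only about 4 mM, roughly a hundredfold lower. Your reference activations also contain vehicle, so any small solvent effect largely divides out, and bracketing lets you account for gradual rundown. The solvent will neither create nor hide the separation between the curves.

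Average the cells within each donor and compare five donors per tissue. The height and midpoint of the cardiac curve will have to come from the data.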